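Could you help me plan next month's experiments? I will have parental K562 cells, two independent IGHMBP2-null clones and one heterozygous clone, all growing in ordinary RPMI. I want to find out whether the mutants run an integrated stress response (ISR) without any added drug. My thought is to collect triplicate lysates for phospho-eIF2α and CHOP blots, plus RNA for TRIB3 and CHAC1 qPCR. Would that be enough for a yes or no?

It would probably give you a premature no. In null K562 cells those markers do not rise detectably, yet readouts of ATF4 translation go up modestly. That change has not been detected in heterozygotes, so concentrate on your nulls and add a flow reporter.

1. Transduce all four lines with a lentiviral construct carrying CMV-driven mApple behind ATF4's two upstream open reading frames (uORFs), and EGFP under a second CMV promoter. Stay below 50% transduction and use identical sorting gates.
2. Check that overnight thapsigargin at 250 nM induces it. Passing tells you only that a large response is visible.
3. Split each line, including parental, into DMSO and 500 nM ISRIB, an ISR inhibitor, for 24 hours.
4. Acquire at least 4,500 cells per sample on each of four days. Divide each median mApple/EGFP ratio by that day's parental DMSO ratio.
5. Plot red and green separately. Constitutive GFP drops in these nulls and could inflate the ratio. If green alone moves, require the gap to vanish with a uORF-mutant reporter before attributing it to ATF4.
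6. Test the genotype-by-treatment interaction on log ratios. ISRIB pulls knockouts toward parental values, but it also lowers the parental signal a little, and a stronger effect in knockouts is not established. You need to compare the gap under DMSO with the gap when both lines get drug.
7. Restore IGHMBP2 as a TagBFP fusion, using TagBFP alone for comparison. Reversal links the signal to the missing gene, though it does not identify a pathway.

If the reporter is inducible and the lines agree within daily scatter, report no detectable activation. If the nulls are higher and both ISRIB and restoration significantly narrow the gap, call the result consistent with a mild ISR. For anything else, give the ratio and leave the pathway unnamed.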